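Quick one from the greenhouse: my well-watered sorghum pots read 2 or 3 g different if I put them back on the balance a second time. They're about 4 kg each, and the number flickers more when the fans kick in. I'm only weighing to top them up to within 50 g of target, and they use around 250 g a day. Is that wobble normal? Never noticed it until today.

Yes, that's normal. A difference of 2 or 3 g on a 4 kg pot is less than 0.1% of its weight, about 1% of a day's water use and well inside your 50 g allowance. The fans push air against the leaves and pan, which explains the flicker, and setting the pot down in a slightly different spot can shift the reading a little too.

Carry on as you are. Put the pot roughly in the middle, keep the leaves clear of you and the neighbouring plants, and take the middle of the flickering numbers.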